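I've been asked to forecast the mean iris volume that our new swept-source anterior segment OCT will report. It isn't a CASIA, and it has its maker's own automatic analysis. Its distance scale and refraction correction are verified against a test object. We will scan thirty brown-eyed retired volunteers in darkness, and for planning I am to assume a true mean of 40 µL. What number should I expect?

People will ask about calibration first, but the test object covers that. It doesn't tell me how the software copes when an object's limits are barely visible. An algorithm can end its outline where the contrast ends, short of where the tissue does, and then all its errors lean the same way.

Our volunteers' irises offer two such places, the root beneath its pigment and the margin lying on the lens. I therefore suspect a reading below 40, which we could wrongly take for a feature of our volunteers.

On the CASIA SS-1000, automatic outlines cut off both places even in clear scans, probably for those optical reasons. They lose about 3-3.5 µL of iris, or 7-10%, while adding only about 1% to the chamber. Similar behaviour would give us roughly 36.5-37 µL, but I can't assume it of different software.

I'll mark that forecast as provisional and correct a subset by hand, taking every slice out to the ciliary body junction, pupil margin and posterior pigment border. Once a colleague has checked them, I'll recompute and estimate our own offset from the paired differences.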